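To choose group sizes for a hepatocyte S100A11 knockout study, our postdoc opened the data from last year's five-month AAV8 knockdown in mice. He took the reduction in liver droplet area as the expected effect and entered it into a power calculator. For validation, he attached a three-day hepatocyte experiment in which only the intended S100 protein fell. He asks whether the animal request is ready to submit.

The effect size needs checking first. In liver, extended S100A11 knockdown can remove some S100A10 protein, although three-day cultures and qPCR look clean. He should compare S100A10 on western blots of the stored treated and control livers, as this is not established for every model.

If it has fallen, he needs an S100A10-only knockdown group under the same conditions. Labs disagree about whether that loss raises or lowers fat, so his estimate could err either way, and simple subtraction will not repair it. The same loss could exaggerate fibrosis improvement and obscure an antitumor effect.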